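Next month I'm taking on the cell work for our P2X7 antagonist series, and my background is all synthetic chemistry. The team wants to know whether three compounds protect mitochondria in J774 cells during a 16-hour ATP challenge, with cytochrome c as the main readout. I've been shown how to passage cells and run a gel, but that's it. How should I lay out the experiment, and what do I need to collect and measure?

I'd blot for cytochrome c loss from mitochondria. P2X7 activation may export released cytochrome c in vesicles, even without lysis, so cytosol alone could misrank your compounds. Pilot the challenge first, since 16 hours of ATP may simply lyse J774 cells.

1. Try 0.5, 1, 3 and 5 mM neutralised ATP at 2, 6 and 16 hours. Choose conditions giving release with little lysis.
2. Seed about 500,000 cells per six-well plate well overnight. Include vehicle, ATP alone, each compound with and without ATP, and a reference antagonist (10 µM A-740003).
3. Add compounds 30 minutes before ATP, matching DMSO at 0.1%.
4. Spin the medium at 4°C (800 × g, 10 minutes), and pool floating and attached cells. Sample the supernatant for LDH, which measures lysis, then pellet vesicles (10,000 × g, 30 minutes).
5. Separate fresh cells using a digitonin fractionation kit. Blot both fractions and the vesicles at known cell equivalents for cytochrome c, GAPDH (cytosol) and COX IV (mitochondria).

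Run three independent experiments. Protection means less loss of mitochondrial cytochrome c per COX IV, relative to each matching no-ATP control. Check whether cytosol and vesicles account for the loss.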